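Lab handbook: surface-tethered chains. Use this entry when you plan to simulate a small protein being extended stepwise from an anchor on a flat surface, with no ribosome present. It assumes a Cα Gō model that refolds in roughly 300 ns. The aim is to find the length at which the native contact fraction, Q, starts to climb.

Most people would first try rapid additions, assuming that haste can only reduce folding. Inside ribosome tunnels, however, it can raise Q artificially, and tethered chains should not be presumed exempt.

1. Run about 50 trajectories at 100 ns per residue, since that suits comparable chains in a tunnel.
2. Run about five at a tenfold longer interval, because your threshold may differ.
3. Compare mean Q length by length to expose any dependence on speed.
4. Keep the interval if the curves agree within sampling uncertainty. Otherwise, slow down and repeat.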